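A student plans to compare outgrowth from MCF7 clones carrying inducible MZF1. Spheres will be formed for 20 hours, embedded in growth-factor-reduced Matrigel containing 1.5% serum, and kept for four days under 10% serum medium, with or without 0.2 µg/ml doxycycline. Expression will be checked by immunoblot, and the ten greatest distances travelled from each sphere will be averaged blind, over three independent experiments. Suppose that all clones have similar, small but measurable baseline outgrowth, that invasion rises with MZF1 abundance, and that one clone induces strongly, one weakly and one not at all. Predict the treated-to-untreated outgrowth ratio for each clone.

Each clone is compared with itself, and baseline outgrowth is measurable, so the ratio should follow the amount of MZF1 induced. Could doxycycline itself suppress invasion? It can inhibit matrix metalloproteinases, but that generally takes tens of micromolar or more, whereas 0.2 µg/ml is roughly 0.4 µM. That is too little to mask the response, and the non-inducing clone would reveal any direct drug effect. Because the baselines are similar, the ratios should fall in the same order as the immunoblot signals, although their exact sizes cannot be predicted. The ratio should be clearly above 1 for the strong inducer, modestly above 1 for the weak inducer, and about 1 for the non-inducer.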